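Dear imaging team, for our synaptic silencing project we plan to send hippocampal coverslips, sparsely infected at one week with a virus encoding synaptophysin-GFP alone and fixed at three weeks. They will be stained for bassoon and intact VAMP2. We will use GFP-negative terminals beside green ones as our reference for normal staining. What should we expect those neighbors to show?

Dear colleague,

Calling something unaffected because its signal is below a threshold can hide weak but real cases. In electrophysiology, for instance, demanding large currents would probably reject many valid proton-channel recordings from tiny immune cells.

The equivalent in silencing experiments requires an enzyme that works at levels where its reporter is invisible. Tetanus toxin does this, removing VAMP2 from many terminals that any GFP cutoff would call negative. That is why toxin-expressing green terminals are compared with green terminals in reporter-only sister cultures.

Your virus carries no toxin, so even an unnoticed infection delivers nothing that cleaves VAMP2. Expect ordinary staining at most bassoon-positive neighbors, with the usual variation between terminals. Send the coverslips as planned and use those neighbors as your reference.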